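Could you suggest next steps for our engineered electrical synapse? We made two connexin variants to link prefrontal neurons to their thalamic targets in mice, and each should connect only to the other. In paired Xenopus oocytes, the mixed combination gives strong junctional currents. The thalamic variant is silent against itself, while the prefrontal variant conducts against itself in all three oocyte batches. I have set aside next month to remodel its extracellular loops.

Test that variant in mammalian cells before changing it. A connexin can self-couple in oocytes without detectably doing so in mammals, although how often is unknown.

Express your variants in HEK293FT cells lacking Cx43 and Cx45, so native junctions cannot mask added current. Dual patch about ten pairs each for both self-pairings, the mixed pairing and untransfected cells, and confirm membrane localization. Keep the design if mixed pairs conduct and both self-pairings stay at background, with uncertainty excluding leakage that matters to your circuit. Remodel the loops if self-coupling persists there.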